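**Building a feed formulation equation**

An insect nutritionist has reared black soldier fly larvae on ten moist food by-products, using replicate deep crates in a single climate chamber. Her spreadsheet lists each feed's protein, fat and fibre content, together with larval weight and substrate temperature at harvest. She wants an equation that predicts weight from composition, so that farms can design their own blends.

The equation will describe nutrition only if composition is not standing in for temperature. Wet, unsterilised feeds generate heat at different stages, and a gap exceeding 20 °C can close before harvest. If the protein-rich feeds overheated, the equation could penalise protein. If they warmed mildly, it could overvalue protein. Her spreadsheet cannot exclude either possibility.

Before fitting, she should repeat the rearing and probe the centre of every crate daily from filling onwards. She should also track pH, edge temperatures, larval position, sample weights and survival. Plotting these together reveals the height, timing and length of each peak, and whether growth faltered afterwards. A diet-by-time test, with crates as the repeatedly measured units, supports the comparison.

If the curves stay close, she can fit the equation as intended. Otherwise, its coefficients mix nutrition with rearing conditions and may fail at farms using other depths or aeration. Adding temperature as a predictor is unreliable when only one feed heats. She should instead run each feed cooled and uncooled at fixed ration, moisture and density, verify matching cooled curves, and fit the cooled weights.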